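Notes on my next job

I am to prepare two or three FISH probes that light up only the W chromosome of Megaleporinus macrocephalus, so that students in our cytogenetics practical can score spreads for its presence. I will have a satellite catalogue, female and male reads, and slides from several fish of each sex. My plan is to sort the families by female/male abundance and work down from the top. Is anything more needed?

I should think about when that sorting lets people down. It counts copies over the entire genome, so it can't see a repeat that occupies different positions on Z and W, and shared autosomal copies can mask a large W cluster. It can also promote an autosomal polymorphism. Each of those rests mostly on a lone family in the frog Physalaemus ephippifer. If I needed any landmark that separates Z from W in an unfamiliar species, I would map abundant unbiased families as well.

But I need signal on W alone. A repeat concentrated there, with few copies elsewhere, is just what the ratio finds well. And in this very fish, strongly female-biased and female-only families are known to supply W-exclusive probes. A family that labels both sex chromosomes or many autosomes would be no use for the practical, so overlooking it costs me nothing.

That leaves the ordinary procedure.

1. I'll express each family's abundance as a fraction of the sequence analyzed for that sex, so that library size doesn't drive the comparison.
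2. I'll divide the female value by the male value and shortlist families at 2 or above. Those with no male reads go on the shortlist too, since their ratio is undefined. I won't discard a family for being rare, because rare ones provide such probes in this species.
3. I'll label a few more of the leading candidates than I need, in case some are faint or also label other chromosomes.
4. I'll hybridize them to several females and males, as I would with any new probe. I'll keep those that mark only W in every female and give no signal in males, which also weeds out any autosomal stray.

I see no reason to spend probes on families near 1. I'll go ahead with the ranking and stop once I have three clean W markers.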